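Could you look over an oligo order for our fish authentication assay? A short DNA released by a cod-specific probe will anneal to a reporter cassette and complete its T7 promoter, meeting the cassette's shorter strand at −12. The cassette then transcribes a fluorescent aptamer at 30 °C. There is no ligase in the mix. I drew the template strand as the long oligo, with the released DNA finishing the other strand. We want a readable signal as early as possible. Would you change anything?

Yes, swap the strands. Your drawing leaves a non-template nick, which can roughly double response time, whereas a template nick performs close to an intact promoter.

Order one continuous non-template oligo spanning the docking arm, promoter and aptamer. End the template oligo with its 3′ end at −12. Redesign the released DNA to pair with the arm and supply the missing template bases.

The evidence covers few constructs, so compare early fluorescence slopes for both layouts alongside intact and activator-free controls. An overnight reading could saturate and hide the difference.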